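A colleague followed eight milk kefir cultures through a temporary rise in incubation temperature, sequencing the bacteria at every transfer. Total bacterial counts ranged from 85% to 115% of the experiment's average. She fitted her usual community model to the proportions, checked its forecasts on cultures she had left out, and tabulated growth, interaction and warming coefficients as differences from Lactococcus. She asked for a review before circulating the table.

The table can go out as it is. Its growth column would be the first concern if bacterial numbers had boomed and crashed, bringing the variance of total/mean to about 1 or more. Under those conditions, log-ratio Lotka-Volterra growth estimates may bear no resemblance to absolute ones, although interactions largely survive and perturbation terms fare better still.

Her counts, however, limit that variance to around 0.02, so there is little load variation for the model to miss. Working from proportions was appropriate, and she has correctly labeled the coefficients as differences. The growth column should stay.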